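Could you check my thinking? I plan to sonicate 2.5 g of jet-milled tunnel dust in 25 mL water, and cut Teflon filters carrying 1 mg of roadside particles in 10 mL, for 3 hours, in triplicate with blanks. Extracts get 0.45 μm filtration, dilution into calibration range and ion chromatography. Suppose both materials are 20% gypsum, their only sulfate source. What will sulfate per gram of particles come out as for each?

Gypsum is 56% sulfate, so both materials contain about 112 mg/g. Would loose powder extract differently from a filter deposit? Three hours of sonication should give fine particles ample contact either way, but gypsum only dissolves to roughly 2.4 g/L. Your filter supplies 0.02 g/L, which dissolves easily. Your dust supplies 20 g/L, so only about 60 mg of its 500 mg dissolves. Filtration removes the rest, and diluting afterwards cannot recover it. You would need to drop to about 100 mg of dust per 25 mL for a fair comparison.

As planned, expect about 112 mg/g for the roadside particles and only roughly 13 mg/g for the tunnel dust.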